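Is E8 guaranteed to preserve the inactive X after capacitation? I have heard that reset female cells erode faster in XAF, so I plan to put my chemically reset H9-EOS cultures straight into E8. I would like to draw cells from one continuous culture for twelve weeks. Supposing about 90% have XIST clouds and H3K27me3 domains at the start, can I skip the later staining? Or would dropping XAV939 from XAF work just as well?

Twelve weeks takes you past the period for which E8's advantage is established. In your cells it lasts at least three weeks by cell scoring, with about a tenth eroded against a quarter in XAF. By bulk XIST it lasts at least seven, when expression has disappeared in XAF but is still near its three-week level in E8. So E8 is clearly the better medium, but it is no guarantee. Conventional cultures in E8 can be almost completely eroded.

Dropping XAV939 is not an established fix. The cause of the difference is unknown, and the media differ in too many ingredients to blame that one.

Keep the staining. At the start, week three and each harvest, pair H3K27me3 immunostaining with RNA-FISH for XIST and XACT. An eroded cell has lost both cloud and domain, whereas XACT can linger beside intact marks. Run XIST quantitative PCR every few passages in between.

Freeze plenty of vials right after capacitation, and replace your twelve-week culture with short E8 expansions, checking the marks after each thaw.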